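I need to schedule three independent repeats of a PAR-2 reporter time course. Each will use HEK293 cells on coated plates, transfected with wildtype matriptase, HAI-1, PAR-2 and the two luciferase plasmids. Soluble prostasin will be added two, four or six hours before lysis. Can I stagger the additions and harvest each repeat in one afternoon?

The timetable rests on a detached protein doing the work of a membrane-bound one. That can fail when an interaction leans on its usual company, as with an antibody that recognises two histone proteins together but neither separately. Matriptase has such a case: the zymogen-locked mutant gives nothing with soluble prostasin, though it signals well beside coexpressed, anchored prostasin, probably because its weak activity demands proximity.

For that to spoil my schedule, I would need a matriptase unable to undergo activation cleavage. Mine is wildtype throughout, and wildtype responds to soluble prostasin in these cells. I can keep the control over timing that added protein gives me.

I'll book three separate transfections, starve each overnight, and dose at nine, eleven and one o'clock. At three I'll lyse everything and compare firefly/Renilla ratios with vehicle wells.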